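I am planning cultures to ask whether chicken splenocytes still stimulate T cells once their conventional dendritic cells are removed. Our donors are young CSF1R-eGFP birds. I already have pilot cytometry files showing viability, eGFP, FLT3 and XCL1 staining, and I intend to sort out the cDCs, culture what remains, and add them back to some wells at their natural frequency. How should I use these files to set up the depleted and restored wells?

Both conditions depend on finding every cDC, including those the reporter misses. Expect around one in five to have weak or absent eGFP while bearing the usual amount of surface CSF1R. If you remove only green cDCs, those cells stay in your depleted wells, where any stimulation they provide could make cDCs seem dispensable.

Reopen the files at the live singlet level, with no eGFP gate upstream. Set FLT3 against XCL1, which marks XCR1, and outline the FLT3-high XCR1-positive population. Use an XCL1 fluorescence-minus-one tube to position that edge. Its event count divided by live singlets is your natural frequency, f.

Sort that entire population into one tube and the other live singlets into another. For a restored well of N cells, combine f × N cDCs with (1 − f) × N depleted cells. Rerun some depleted cells through the same gates to check removal.

Use eGFP afterwards simply to annotate what you collected. The dark proportion is not firmly known, so determine it donor by donor.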